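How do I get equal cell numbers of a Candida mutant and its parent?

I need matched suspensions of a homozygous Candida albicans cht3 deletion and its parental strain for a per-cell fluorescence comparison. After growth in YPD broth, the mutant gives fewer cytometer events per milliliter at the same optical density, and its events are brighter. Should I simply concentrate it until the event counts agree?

Matching event counts would leave you with too many mutant cells. Cht3 is a chitinase that helps release daughters after division, and without it, cells grown in YPD broth stay connected. An event containing three cells is counted once and carries roughly three cells' worth of signal.

The useful fact is that this behavior depends on how you grow them. Switching broth between 30°C and 37°C will not help, nor will waiting for saturation, and a sonicator may not sever the septa. Growth on nutrient-poor Winge agar at 30°C, however, can give a normally separated suspension.

Make the agar from 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Streak mutant and parent, incubate them for 24 hours at 30°C, then restreak both on fresh plates for a further 14 hours at 30°C. Take the cells straight off the surface into PBS, wash them, and resuspend. Resist the urge to refresh them in broth, and do not use the liquid version of Winge, which people also use to induce filaments.

Next, put each suspension on a slide. Tally cell bodies across a few hundred particles and divide by the particle total. You want similar averages, with singles and budding pairs predominating. Your present mutant culture makes a good clustered reference.

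Then gate singlets by area versus width, using forward scatter first and side scatter second. If the singlet fractions agree, match the concentrations and make your comparison. If clusters survive, switch to measuring single cells by microscopy, since heavy gating may select atypical ones.

The evidence here is thin, and it is unclear whether poor nutrition, surface growth or both are responsible, so recheck separation for any other agar, temperature or mutant. Also give the medium and growth phase when reporting. Some of the extra brightness in broth could be a real difference that plates do not reproduce.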